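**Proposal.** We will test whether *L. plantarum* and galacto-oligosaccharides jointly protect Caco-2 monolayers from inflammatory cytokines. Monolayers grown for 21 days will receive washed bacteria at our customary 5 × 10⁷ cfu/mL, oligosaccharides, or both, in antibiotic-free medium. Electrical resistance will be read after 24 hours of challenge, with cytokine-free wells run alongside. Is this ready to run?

**Review.** One ingredient is alive, has a day in which to multiply, and is being tested at only one starting density. In such designs, the amount added can be a poor guide to the eventual exposure. A crowded culture may reach its limit with or without extra food, which could conceal the food's contribution.

Here, the bacteria-only wells may catch up with those given galacto-oligosaccharides, and you could discard a useful pairing. This is a suspicion for your strain and challenge. It comes from *L. rhamnosus* with milk oligosaccharides, whose protection of T84 cells against toxin A is greatest near 10⁵ cfu/mL and absent above 10⁷. Catch-up growth is probably only part of the reason.

Please add a titration before committing to the study. Use 10⁵ cfu/mL as a provisional centre and cover 10³ to 10⁸ in tenfold steps, with and without oligosaccharides, under cytokine challenge. Retain the oligosaccharide-only arm. Your cytokine-free wells cannot approve a dose, because in the toxin system an excess lowers resistance only during challenge. Nor should acidity disqualify one, as protective cultures there reach about pH 5. Select the density giving the largest benefit beyond the summed single treatments, extend the series if that falls at either end, and repeat it independently.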